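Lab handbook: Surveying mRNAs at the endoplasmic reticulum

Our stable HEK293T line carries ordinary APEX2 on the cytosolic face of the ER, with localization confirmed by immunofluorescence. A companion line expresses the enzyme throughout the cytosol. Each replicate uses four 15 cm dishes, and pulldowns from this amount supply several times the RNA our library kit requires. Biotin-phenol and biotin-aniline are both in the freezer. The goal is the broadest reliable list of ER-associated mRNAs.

The standard probe dose becomes a problem when a small sample yields too little labeled RNA. That calls for 5 mM biotin-aniline. These dishes already provide surplus RNA, so proceed with the usual 0.5 mM biotin-phenol. At the ER, expect comparable specificity and possibly a little more transcript coverage.

1. Incubate both lines with 0.5 mM biotin-phenol in medium for 30 minutes at 37°C. This lets the probe enter the cells. Keep to this dose, since 5 mM biotin-phenol brings down much more unrelated RNA.
2. Add 1 mM hydrogen peroxide for 10 seconds. A short pulse is sufficient, and the full reaction harms cells. Omit peroxide from a parallel sample to reveal background binding.
3. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Have this ready beforehand so that every dish reacts for the same time.
4. Extract RNA at once to limit degradation. Digest with DNase to remove genomic templates, reserve an input portion, and capture the labeled RNA on streptavidin.
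5. Check a known ER mRNA and a nuclear transcript by RT-qPCR. Percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). When equal cDNA fractions are assayed, k = (input mass reverse transcribed ÷ mass used for pulldown) ÷ fraction of eluate reverse transcribed. Divide ER recovery by nuclear recovery, because yield alone says nothing about specificity.
6. Sequence the ER and cytosolic samples together. The ER enzyme also reaches passing cytosolic RNA, which a no-peroxide sample cannot account for.
7. Choose the ER-over-cytosol cutoff by ROC analysis of known positives and negatives. This ties the threshold to established localization.
8. Examine unexpected hits by single-molecule FISH, since enrichment needs independent confirmation before we report a new location.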